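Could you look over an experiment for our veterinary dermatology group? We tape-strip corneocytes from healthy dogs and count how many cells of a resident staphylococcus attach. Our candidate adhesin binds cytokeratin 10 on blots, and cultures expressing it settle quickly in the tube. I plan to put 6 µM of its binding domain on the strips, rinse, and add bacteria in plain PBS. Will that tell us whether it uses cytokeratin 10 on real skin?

It may not, because quick settling suggests that the adhesin self-associates. The bound domain could mask keratin while anchoring bacteria itself, leaving your count unchanged. Plain PBS does not exclude this.

Make a different keratin binder your main blocker, such as the ClfB domain, after confirming that it binds canine corneocytes. Include buffer, your domain and a related nonbinder, with every protein at 6 µM. Score both total bacteria and the proportion in aggregates. New aggregates without inhibition suggest bridging, which remains a hypothesis. Specific inhibition by ClfB supports shared ligands, although these could include loricrin.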